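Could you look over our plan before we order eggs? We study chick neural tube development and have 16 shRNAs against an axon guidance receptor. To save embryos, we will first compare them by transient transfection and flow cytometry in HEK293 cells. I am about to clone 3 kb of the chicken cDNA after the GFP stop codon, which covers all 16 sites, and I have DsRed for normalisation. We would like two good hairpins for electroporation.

Change the cloning to several reporters, each holding about 400–650 bp, and pair every hairpin with the one containing its site. On a 3 kb insert, useful hairpins can appear weak, especially those targeting far from GFP. You could end up choosing for location.

Map the sites and amplify only regions that contain them. Keep sites close to the junction while preserving a few dozen bases around each, and have neighbouring fragments share a target if you can. Insert each in the sense direction straight after GFP's stop codon, using one backbone.

Include DsRed throughout, and give each reporter empty-vector and non-targeting wells. At 48 hours, score each colour as percent positive multiplied by those cells' geometric mean. Divide by the matching empty-vector scores, then calculate knockdown as 100 × (1 − relative green/relative red). Look for more than about 75% with red nearly unchanged.

The evidence is slim and comes from other targets, so plot your scores against junction distance and move suspect sites closer for retesting. Confirm your favourites on the native chick transcript.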